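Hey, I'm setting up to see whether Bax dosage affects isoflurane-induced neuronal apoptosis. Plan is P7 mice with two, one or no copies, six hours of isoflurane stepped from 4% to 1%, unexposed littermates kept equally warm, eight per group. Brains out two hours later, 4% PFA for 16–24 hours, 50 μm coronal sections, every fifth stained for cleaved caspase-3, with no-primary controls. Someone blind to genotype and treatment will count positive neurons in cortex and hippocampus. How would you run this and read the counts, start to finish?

Let's draw the pathway first: Bax permeabilises mitochondria, caspase-9 is activated, and caspase-3 is cleaved. Could we miss neurons dying without that marker? Some, certainly, but another route would have to account for much of the death to distort the picture. At P7, isoflurane predominantly triggers this pathway, and eight hours after exposure begins is a suitable time to see it. Since our question is about apoptosis, the marker fits. We would need later histology only to claim lasting survival.

We should also consider respiratory depression, because prolonged 4% isoflurane could add hypoxic injury. Keeping that step brief and monitoring breathing, oxygenation and body temperature should limit it, and exposing the genotypes together makes it unlikely to create a false dosage pattern.

To run this, we breed heterozygotes, genotype the pups and allocate them across six groups within litters. Controls get the same carrier gas, warmth and time away from the dam. Two hours after exposure, we perfuse, postfix for a consistent time within your window, and take every fifth section from a random start. We stain free-floating sections in mixed batches, checking antibody penetration through the 50 μm. We count positive cell bodies within predefined cortical and hippocampal boundaries, using morphology alongside NeuN because dying neurons can lose NeuN. Dividing by sampled volume gives one density per region per pup.

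We then fit genotype, treatment and their interaction, accounting for litter. Each genotype needs its own unexposed baseline because Bax loss also lowers normal developmental apoptosis, and we compare absolute increases because ratios to near-zero counts are unstable. We expect a large increase with two copies and little or none with zero. An intermediate increase in heterozygotes indicates dosage sensitivity, while one closely matching wild-types suggests that one copy suffices. The plan should answer your question as it stands.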